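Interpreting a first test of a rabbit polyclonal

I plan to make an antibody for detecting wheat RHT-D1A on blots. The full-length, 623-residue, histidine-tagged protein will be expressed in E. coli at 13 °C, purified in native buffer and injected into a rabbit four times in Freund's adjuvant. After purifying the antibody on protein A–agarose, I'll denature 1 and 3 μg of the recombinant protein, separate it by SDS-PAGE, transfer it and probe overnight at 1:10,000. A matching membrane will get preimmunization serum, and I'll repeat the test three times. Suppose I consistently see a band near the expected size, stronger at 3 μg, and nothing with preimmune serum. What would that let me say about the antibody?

If this result later proved misleading, the step I would go back to is using the same preparation as both immunogen and test sample. Any E. coli protein that copurified would be injected too, and antibodies against it would be absent before immunization, survive protein A purification and give a stronger band at 3 μg. All your controls would look fine. RHT-D1A should run at roughly 65 to 70 kDa, near DnaK and not far from the 60 kDa chaperonins. Those deserve particular attention if your 13 °C expression uses a strain that overproduces a cold-adapted chaperonin.

For that to make your conclusion wrong, though, the rabbit would have to respond to the contaminant while essentially ignoring a large foreign protein given four times in adjuvant. Provided RHT-D1A is the main species in the preparation, that is unlikely. Some contaminant antibodies alongside a real response are much more plausible. The same reasoning applies to a response directed only at the histidine tag, which is tiny beside 623 wheat residues. Native immunization is also no obstacle, since polyclonal responses normally include linear epitopes and your test already uses denatured protein.

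You could reasonably say that immunization produced IgG that detects denatured recombinant RHT-D1A at 1:10,000, with microgram loads. That is a successful first test. A lane of mock-purified material from the same strain carrying empty vector, plus an unrelated histidine-tagged protein, would cheaply confirm the assignment. The result does not yet establish sensitivity for the much scarcer endogenous protein, or discrimination from the very similar RHT-A1 and RHT-B1 proteins, which the antibody will probably also recognize. A dilution series into the low nanogram range and wheat extracts with and without gibberellin treatment, which should deplete the band, are the natural next steps.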